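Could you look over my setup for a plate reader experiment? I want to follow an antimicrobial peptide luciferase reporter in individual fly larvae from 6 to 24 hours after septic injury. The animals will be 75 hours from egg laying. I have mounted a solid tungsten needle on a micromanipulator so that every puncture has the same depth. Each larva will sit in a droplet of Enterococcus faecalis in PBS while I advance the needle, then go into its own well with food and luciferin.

Every trace will come from an animal whose body is under pressure, so puncturing in a watery droplet risks expelling gut and fat body however precisely the needle moves. Keep the manipulator, but change the medium. Dip each larva briefly in the bacteria, move it into mineral oil, and puncture it there. The coating still infects. Hold all animals, controls included, in oil on ice for ten minutes before loading the wells. Oil's advantage is a bench observation without measured rates, so check extrusion and overnight survival on your rig before filling a plate.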